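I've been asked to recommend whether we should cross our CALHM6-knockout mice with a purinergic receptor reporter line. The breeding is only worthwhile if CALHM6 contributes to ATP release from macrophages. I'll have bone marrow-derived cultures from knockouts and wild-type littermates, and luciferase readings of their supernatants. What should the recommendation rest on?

Brief calcium removal triggers release through CALHM1 but reveals none for mouse CALHM6, so a negative could wrongly cancel our cross.

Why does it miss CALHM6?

The cause isn't established. Too little channel may reach the surface, or calcium removal may be a poor trigger.

I'll keep resting cells in calcium-containing medium and let ATP accumulate for three hours with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, which slows ATP breakdown. Both genotypes get inhibitor-only controls. If wild type rises further above its control, with comparable LDH release, I'll recommend breeding.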